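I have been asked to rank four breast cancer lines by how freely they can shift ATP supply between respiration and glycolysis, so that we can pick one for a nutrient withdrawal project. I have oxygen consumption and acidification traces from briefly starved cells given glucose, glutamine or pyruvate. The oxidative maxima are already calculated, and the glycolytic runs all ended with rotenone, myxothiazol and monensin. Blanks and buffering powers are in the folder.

My ranking depends on the glycolytic maxima, so I'll start with the sugar-free wells. After these drugs, they can show roughly a sixth of the glucose capacity despite blank and respiratory corrections, which could inflate flexibility. That size is poorly established, so each line needs its own value. I'll confirm matching treatment, calculate capacity with glucose (G) and without sugar (B), and report B/G. Then I'll rank using both G and G − B, calculated within each experiment. Subtraction assumes the background persists with glucose, so I'll trust only rankings that hold both ways.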